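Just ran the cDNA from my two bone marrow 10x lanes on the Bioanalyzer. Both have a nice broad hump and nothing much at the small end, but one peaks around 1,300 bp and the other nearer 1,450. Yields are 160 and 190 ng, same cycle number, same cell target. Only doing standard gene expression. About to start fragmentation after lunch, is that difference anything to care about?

No, that difference is nothing to worry about, so go ahead with both. Peaks at 1,300 and 1,450 bp are normal for 10x cDNA, and a broad hump with little at the small end is what you want. Fragmentation and size selection will largely erase the size difference, and 160 versus 190 ng is ordinary variation between lanes.

For this afternoon, assuming the standard 3' kit:

- Take the usual 10 µl, or a quarter of each cDNA, without equalising them. If your yields are totals, that gives inputs of 40 and about 48 ng.
- Use the same number of index PCR cycles for both. Choose it from your kit version's table using the amount carried forward, since using total yield can lead to overamplification.
- Precool the cycler block to 4 °C and assemble the fragmentation reactions on ice, so the enzyme doesn't start early.
- Keep the remaining cDNA at -20 °C in case you ever need to remake a library.

The finished libraries should both peak at roughly 400 to 500 bp, ready to quantify and pool by molarity.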